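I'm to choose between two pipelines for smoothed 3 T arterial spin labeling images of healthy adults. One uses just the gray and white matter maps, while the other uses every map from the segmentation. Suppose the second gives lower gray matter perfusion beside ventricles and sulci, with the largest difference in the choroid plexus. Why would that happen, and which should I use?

The second fits cerebrospinal fluid (CSF), whose signal the first credits to tissue. That shifts cortex about 10% and plexus about 30%. Labeled water does reach CSF, and likely contributes in the plexus, possibly in cortex. Arteries crossing CSF likely contribute too. It remains untested whether blur or segmentation error displaces tissue signal, which would mean I'm removing real perfusion. The gap can't settle that. The CSF coefficient peaks too early to measure blood–CSF exchange. I'll regress on all three fractions, quantify from gray matter, and report both fits if my conclusions differ.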